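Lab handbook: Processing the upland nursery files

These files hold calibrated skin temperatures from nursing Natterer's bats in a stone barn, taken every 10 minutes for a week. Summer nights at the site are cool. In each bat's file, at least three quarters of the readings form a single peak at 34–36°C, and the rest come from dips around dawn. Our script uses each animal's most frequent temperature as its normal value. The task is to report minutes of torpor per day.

Rejecting the script's totals just because the site is cool would discard sound estimates. The mode misleads when bats stay cold so long that their commonest reading is a torpid one. Such records need another reference, such as an 80th percentile confirmed to be warm. These bats are warm for most of their readings, so run the script as usual.

1. Find the mode of each complete file, because individuals and tag attachments differ.
2. View it on the trace to confirm that the script has picked the 34–36°C peak.
3. Subtract 3°C, so that small resting fluctuations are not counted.
4. Mark bouts of at least two successive readings below that value, since a lone dip may be noise.
5. Add bout minutes from the last return until emergence, which leaves out flight. Use the calendar day when a bat stays home overnight.
6. Omit days lacking more than 60 minutes, because gaps can conceal bouts.
7. Rerun with nearby margins, because skin temperature gives no exact physiological boundary for torpor.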